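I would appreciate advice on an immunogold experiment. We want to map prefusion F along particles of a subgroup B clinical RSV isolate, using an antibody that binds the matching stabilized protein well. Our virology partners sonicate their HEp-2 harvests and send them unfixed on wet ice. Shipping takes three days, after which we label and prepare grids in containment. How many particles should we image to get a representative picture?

What stands out is the sonication followed by three days unfixed. That can erase nearly all prefusion F from strain A2, and imaging more particles cannot recover it. Your isolate may be more stable, so compare fresh and shipped aliquots using your antibody and motavizumab, which detects total F.

Ask your partners to time the harvest by that binding ratio and scrape cold without sonicating. They should label that day or fix immediately, testing formaldehyde around 0.05% for 12–24 hours at room temperature. Choose the middle of the range retaining both signals, because too little allows refolding and too much destroys binding. Verify inactivation separately.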